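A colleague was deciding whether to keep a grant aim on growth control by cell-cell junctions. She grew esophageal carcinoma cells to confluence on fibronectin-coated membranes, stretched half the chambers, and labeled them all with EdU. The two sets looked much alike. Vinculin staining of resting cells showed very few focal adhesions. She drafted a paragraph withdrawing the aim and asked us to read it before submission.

The aim should stay until one more experiment is done. Membrane stretch can switch on focal adhesion kinase (FAK), whose push toward division may offset restraint from loaded junctions. Her counts cannot distinguish that balance from indifference to load. Nor can the vinculin images, because cells with scarcely any adhesions at rest can still activate FAK.

She should repeat the comparison with FAK blocked in stretched and static chambers alike, starting two hours beforehand and never washing out. PF-573228 at 10 µM is a starting point for titration. Alongside vehicle and drug alone, she needs control and α-catenin knockdowns, both with drug. After six hours at 20% strain, she should label with EdU for two more without releasing the membrane. Basal phospho-Tyr925 staining will show whether stretch activates FAK and whether the dose stops it.

For each group, she should divide stretched by static EdU fractions and compare the log ratios across four or more experiments. A decrease that emerges with the drug and vanishes with α-catenin loss would support the aim. The evidence for such masking is narrow and reports are mixed, so her own cells must decide.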